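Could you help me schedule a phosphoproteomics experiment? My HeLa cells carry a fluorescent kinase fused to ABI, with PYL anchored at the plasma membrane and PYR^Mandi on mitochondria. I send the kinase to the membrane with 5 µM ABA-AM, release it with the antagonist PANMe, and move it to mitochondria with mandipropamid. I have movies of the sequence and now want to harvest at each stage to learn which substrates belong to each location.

Lower the ABA-AM dose before harvesting. At 5 µM it also weakly activates PYR^Mandi, despite competing PYL, so mitochondrial substrates could enter your membrane list. Mandipropamid does not detectably activate PYL.

Titrate toward 200 nM ABA-AM, where off-target binding should fall below roughly a tenth. That estimate rests on limited COS-7 evidence, so check kinase colocalization with both anchors before and after dosing. Once recruitment is selective and sufficient, harvest parallel dishes at baseline and after each successive addition: 200 nM ABA-AM, 20 µM PANMe, then 200 nM mandipropamid.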